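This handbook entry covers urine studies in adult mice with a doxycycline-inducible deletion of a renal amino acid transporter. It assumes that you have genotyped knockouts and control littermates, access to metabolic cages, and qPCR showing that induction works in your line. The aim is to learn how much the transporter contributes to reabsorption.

1. Book collections about five weeks after induction begins. Tubular cells retain stable proteins long after the mRNA falls, so at two weeks most cortical transporter may remain and conceal the defect.
2. Give both genotypes, matched for age, 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30. Treating everyone controls for drug effects.
3. Assign isocaloric 18% or 40% casein diets by day 28, because spare capacity can cover the loss at ordinary intake.
4. Habituate mice to the cages on days 32–34, offering food for 16 hours from lights-off to synchronize feeding.
5. Collect urine on days 35–36, then plasma and kidneys. Assay all amino acids, since cooperating exchangers may also be affected.
6. Immunoblot cortical and medullary membranes separately. Most reabsorption occurs in cortex, whose slower depletion can be hidden in whole-kidney lysate. Using normalized signals, aim for 1 − (knockout/control) of about 0.9 there.

This schedule rests on one transporter, and neither the minimum wait nor the booster's contribution is established. Check your protein in pilot mice at two, four and five weeks.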